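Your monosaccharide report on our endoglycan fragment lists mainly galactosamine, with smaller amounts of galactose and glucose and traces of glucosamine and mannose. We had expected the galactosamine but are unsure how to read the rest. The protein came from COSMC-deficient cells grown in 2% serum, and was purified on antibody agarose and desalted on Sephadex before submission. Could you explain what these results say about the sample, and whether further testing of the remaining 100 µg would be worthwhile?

The results fit a protein carrying mainly Tn, the single GalNAc expected from COSMC-deficient cells. Acid hydrolysis removes acetyl groups, so GalNAc appears as galactosamine. It also destroys sialic acid, so some of this could be sialyl-Tn.

The glucose and galactose most likely come from purification, since Sephadex is a glucose polymer, agarose is galactose-based, and both can shed. However, some galactose could be residual core 1 (Gal-GalNAc), because COSMC is only the chaperone and the synthase gene, C1GALT1, remains intact. This may not happen in every line, so it needs checking in your sample. The traces of glucosamine and mannose suggest N-glycans, either on your fragment, if it includes a site, or on leached antibody or serum proteins. These would contribute some galactose too.

If you only need to know that the material is predominantly Tn or sialyl-Tn, I would save the rest. If your experiments depend on extended glycans being absent, first send us a blank of unused medium with 2% serum taken through both columns. Similar amounts of galactose and glucose there would point to background. Meanwhile, blot about 1 µg per lane with VVA for Tn and PNA for core 1, with and without sialidase, using asialofetuin as the PNA control. PNA staining at your fragment's position suggests core 1, while stronger VVA staining after sialidase suggests sialyl-Tn.

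PNA can miss traces of core 1, so if those matter or doubt remains, use 20 to 30 µg for glycopeptide LC-MS, searching for Hex1HexNAc1 alongside Tn and their sialylated forms. This shows whether galactose is attached to endoglycan itself. Repeating the composition analysis would add little. If your fragment includes the acidic N-terminal region and runs as a smear, also check for a gel shift after chondroitinase ABC, because endoglycan can carry chondroitin sulfate, another source of galactosamine and galactose.

For the next batch, harvest in serum-free medium, prewash the antibody resin with elution buffer, and replace the Sephadex with C4 reversed-phase desalting. If core 1 must be absent, use a C1GALT1 knockout and verify the product.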